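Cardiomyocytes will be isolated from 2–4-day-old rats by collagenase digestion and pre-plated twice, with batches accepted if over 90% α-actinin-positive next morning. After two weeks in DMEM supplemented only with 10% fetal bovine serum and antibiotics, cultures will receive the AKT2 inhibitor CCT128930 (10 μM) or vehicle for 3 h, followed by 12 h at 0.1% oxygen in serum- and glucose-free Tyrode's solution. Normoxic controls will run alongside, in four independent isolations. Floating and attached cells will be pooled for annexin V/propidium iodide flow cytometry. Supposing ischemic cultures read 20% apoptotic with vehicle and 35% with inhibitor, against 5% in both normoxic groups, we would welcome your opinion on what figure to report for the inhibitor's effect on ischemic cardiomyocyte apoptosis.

The arithmetic gives a 15-percentage-point increase, but assigning it to cardiomyocytes depends on what the dishes contain on day 14. Purity is checked on day one, when up to 10% of cells may be non-myocytes, mostly fibroblasts. Neonatal myocytes barely divide, whereas fibroblasts in 10% serum double roughly every one to two days, and the medium contains nothing to stop them.

Starting from 95 myocytes and 5 fibroblasts, about four doublings bring the populations close to parity. Two weeks allows seven or more, so crowding will limit growth before time does. As a rough estimate, half or more of the harvested cells will be non-myocytes, and annexin V/propidium iodide cannot distinguish them.

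That is enough to change the answer, because fibroblasts also use AKT for survival, and 10 μM inhibitor is unlikely to be strictly AKT2-selective. In an equal mixture, the observed rise could mean 30 points in myocytes and none in fibroblasts, or the reverse. The normoxic controls exclude basal toxicity but cannot identify which cells become sensitive during ischemia.

No cardiomyocyte-specific figure can therefore be reported. The data support only a rise from 20% to 35% (15 points, or 1.75-fold) in a mixed cardiac culture that is probably fibroblast-rich. To obtain the intended figure, cultures should be used within about three to five days, with growth suppressed by roughly 0.1 mM bromodeoxyuridine and purity checked on the assay day. Apoptosis should then be scored within troponin T- or α-actinin-positive cells, using annexin V and a fixable viability dye before fixation.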